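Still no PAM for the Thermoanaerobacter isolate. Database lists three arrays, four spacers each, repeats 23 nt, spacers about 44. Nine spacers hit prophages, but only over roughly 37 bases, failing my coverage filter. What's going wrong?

The database has almost certainly misplaced the repeat boundaries, assigning about seven repeat bases to each spacer. Moving them back gives 30 nt repeats and 37 nt spacers, which is typical of Thermoanaerobacter and matches your alignments. With arrays this short, a degenerate terminal repeat probably misled the caller, and all three can share the error.

To confirm, stack the spacers from each array and look for about seven nearly identical bases at one end, or split between both. These should be the bases left out of your prophage alignments. Cut where conservation collapses, reassign them to the repeat, and extend the outermost repeat equally, even if it diverges. Check that the internal repeats agree, then rerun with blastn-short, keeping your coverage filter. Simply relaxing the filter risks missing the PAM, because extra 5' bases hide it inside the supposed protospacer, where wider flanks cannot recover it.

Then orient the arrays consistently, using the leader and degenerate terminal repeat or a characterized related repeat, since database directions can be reversed. Extract ten bases on each side of every protospacer, reverse complementing minus-strand hits. Count each spacer once so that related prophages don't dominate. If the cas genes are type I-B, expect a short motif immediately 5' of the protospacer on the strand matching the spacer.

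Nine hits should support a provisional PAM. If none emerges, analyze different repeat families separately and check for type III systems, which need no PAM. Searching spacers from relatives with the same repeat, or any overlooked beside degenerate repeats between neighboring arrays, can add evidence before you confirm by plasmid interference.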